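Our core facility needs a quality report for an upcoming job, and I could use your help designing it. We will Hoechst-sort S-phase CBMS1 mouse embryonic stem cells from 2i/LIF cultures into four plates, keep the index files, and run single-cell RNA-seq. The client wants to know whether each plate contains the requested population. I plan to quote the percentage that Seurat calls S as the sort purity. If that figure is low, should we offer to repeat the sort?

That figure would not justify a repeat, because it does not measure sort purity. CBMS1 cells confirmed as S-phase by DNA are mostly called G1 when Seurat scores them alone with default settings. The handful called S are early in replication, and the handful called G2/M are late in it. Your report would fail correctly sorted plates.

I would prepare it this way:

1. Link every well to its Hoechst value in the index file.
2. Show each plate's values on the whole culture's DNA histogram, with the gate and both peaks marked. Base your statement about the population on this plot.
3. Report read depth, detected genes and other library measures separately.
4. If you supply Seurat's labels, plot them against Hoechst intensity. Many G1 calls in clearly mid-S wells indicate mislabeling.
5. Explain to the client that G1 means only that the S and G2/M scores were both negative, and that filtering on it would discard replicating cells.

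Pass or fail each plate on its DNA readings and library quality.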